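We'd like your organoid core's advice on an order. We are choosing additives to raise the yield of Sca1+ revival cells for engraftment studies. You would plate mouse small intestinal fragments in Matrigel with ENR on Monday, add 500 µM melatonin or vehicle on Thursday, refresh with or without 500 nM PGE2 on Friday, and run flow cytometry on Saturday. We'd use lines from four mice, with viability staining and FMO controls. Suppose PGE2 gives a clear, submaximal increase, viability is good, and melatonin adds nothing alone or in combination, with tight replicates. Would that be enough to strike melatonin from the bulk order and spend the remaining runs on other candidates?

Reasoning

Your hypothetical result would dispose of most ordinary explanations for a false negative. PGE2 shows that the cultures can induce Sca1 and that the stain detects it, and a submaximal response leaves room for synergy. Good viability argues against toxicity hiding a benefit, while tight replicates from four mice make noise an unlikely culprit. At 500 µM, underdosing is hardly my first worry either.

That leaves the calendar. Breaking organoids into fragments is itself an injury, and freshly plated epithelium passes through a transient regenerative state, with YAP activity and fetal-type gene expression, before settling into budding growth. By Thursday, your cultures will have had three days in ENR to recover. An additive that prolongs or amplifies the injury response could have little left to act on by then.

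Would the PGE2 control reveal that problem? I don't think so, because PGE2 can push established epithelium toward a repair state through EP4. Its success shows that the state can still be induced, but says little about a compound that mainly preserves it. I can't be sure melatonin behaves that way, but its effects on stress and inflammatory signalling make dependence on recent injury plausible. And since you want maximum yield, you would happily add it on Monday if that worked.

So I would trust the negative result for late addition, but would not yet strike melatonin from the order. Add arms that receive it from plating on Monday, with matched vehicle, with and without Friday's PGE2, and harvest everything on Saturday. Compare absolute numbers of live Sca1+ cells per well, since early exposure could raise their percentage while slowing growth. If those arms are also flat, drop melatonin and move on to the other candidates.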